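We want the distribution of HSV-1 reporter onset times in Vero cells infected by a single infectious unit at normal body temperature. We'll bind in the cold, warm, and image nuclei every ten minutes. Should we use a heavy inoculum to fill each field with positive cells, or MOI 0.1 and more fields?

You are timing an event well downstream of a synchronized start, so variable intervening steps will spread it out. With HSV-1, much of that spread probably arises in the nucleus. It spoils bulk samples meant to capture one stage, which is why those benefit from extra virus and warmth.

Your question, however, specifies one infectious unit and normal temperature, and the spread under those conditions is the quantity you want.

Take MOI 0.1, at which about 95% of infected cells receive a single infectious unit. Bind for an hour at 4°C, wash, hold at 37°C, and image enough fields to follow a few hundred positive nuclei.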